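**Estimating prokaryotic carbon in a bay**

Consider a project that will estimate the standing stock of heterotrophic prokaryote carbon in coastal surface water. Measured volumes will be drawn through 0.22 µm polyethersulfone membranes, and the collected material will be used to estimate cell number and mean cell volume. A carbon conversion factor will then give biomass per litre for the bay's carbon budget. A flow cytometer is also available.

Save the filtrate and count the cells in it. About a tenth of the heterotrophic prokaryotes pass through this membrane, so even perfect recovery of the collected material underestimates the population.

Stain fresh filtrate, whole water and a cell-free blank, and measure them at common settings that resolve small, dim cells. Subtract the blank from the other two counts. Their ratio, filtrate over whole water, is the passage fraction f. Determine it with the project's own membrane and volume, since materials vary widely. Where counting is impossible, use 0.12 for polyethersulfone.

If R is the number retained per litre, total abundance is R/(1 − f), and the missed abundance is R × f/(1 − f). At f = 0.12, this adds about 14% to the retained number.

Carbon needs a separate step. The passing cells are smaller on average and differ in taxonomic proportions, so assigning them the retained cells' mean volume would exaggerate their biomass. Estimate their size separately, convert each fraction to carbon, and enter the sum in the budget.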